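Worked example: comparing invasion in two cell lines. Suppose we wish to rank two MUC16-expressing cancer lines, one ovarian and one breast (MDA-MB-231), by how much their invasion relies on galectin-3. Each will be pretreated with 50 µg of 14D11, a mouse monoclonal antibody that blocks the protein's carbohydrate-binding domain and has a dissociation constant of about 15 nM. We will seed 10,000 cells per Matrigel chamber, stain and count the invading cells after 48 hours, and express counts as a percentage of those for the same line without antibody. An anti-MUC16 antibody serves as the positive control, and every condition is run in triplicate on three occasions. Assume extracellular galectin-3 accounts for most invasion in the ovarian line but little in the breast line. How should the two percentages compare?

The baseline is no antibody, rather than an isotype control, so any off-target effect of 14D11 would be counted as galectin-3 dependence. Could that alter the ranking? A general effect of mouse immunoglobulin is usually small at this sort of dose and would tend to lower both percentages. Cross-reaction with another galectin is unlikely to be strong, since their binding domains share only modest sequence identity. To erase the large difference assumed here, either effect would have to remove most invasion in the breast line specifically, and nothing suggests that.

The dose should also be sufficient. In an assumed volume of 0.5 to 1 mL, 50 µg of IgG is roughly 300 to 700 nM, some 20 to 40 times the dissociation constant, so most accessible galectin-3 should be bound. Normalising each line to its own control removes differences in baseline invasiveness.

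The ovarian percentage should therefore be much lower, probably below half of its control, while MDA-MB-231 stays near 100%. The ovarian line ranks as the more dependent on galectin-3.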